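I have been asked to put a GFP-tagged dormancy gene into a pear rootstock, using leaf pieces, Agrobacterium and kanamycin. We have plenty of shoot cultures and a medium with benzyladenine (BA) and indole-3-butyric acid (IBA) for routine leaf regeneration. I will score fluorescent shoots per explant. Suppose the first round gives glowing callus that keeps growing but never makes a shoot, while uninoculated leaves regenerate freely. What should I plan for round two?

My instinct would be to push the infection harder, but glowing callus would mean that I already have transformed cells. The uninoculated leaves can't vouch for the medium either, since they tell me nothing certain about shoots under selection.

The grapevine Podarok Magaracha stalls like this. Its untransformed leaves regenerate well on BA and IBA, yet inoculated leaves on kanamycin give fluorescent callus and no transgenic plants. Extra IBA doesn't help, while replacing it with indole-3-acetic acid (IAA) gives occasional transgenic shoots. That advantage isn't established for pear, so I need a direct comparison.

I would divide one inoculated batch between our recipe and the same recipe with 0.4 mg/L IAA in place of IBA, keeping BA, selection and lighting identical. The number to compare is independent GFP-positive shoots per explant. Even the grapevine manages a few percent at best, and two nearly empty sets of plates would settle nothing.

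If round one stalls, I'll cut several hundred explants for each medium and try the other auxin first.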